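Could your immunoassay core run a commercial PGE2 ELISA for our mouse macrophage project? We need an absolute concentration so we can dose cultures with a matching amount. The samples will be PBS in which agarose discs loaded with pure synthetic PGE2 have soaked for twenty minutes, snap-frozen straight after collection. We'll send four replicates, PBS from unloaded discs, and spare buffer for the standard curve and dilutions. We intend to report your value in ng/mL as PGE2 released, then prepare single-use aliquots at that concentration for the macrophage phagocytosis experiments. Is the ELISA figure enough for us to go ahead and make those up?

The figure has to represent intact PGE2 in the soaking buffer and then translate into the same concentration in a prepared dose. Starting at the disc, some PGE2 will remain in the agarose. That does not bias the result, because the quantity wanted is what was released. The value will apply to the particular buffer volume and twenty-minute soak used.

Once in PBS, PGE2 could dehydrate to PGA2 or stick to the tube. Degradation should be slight during such a short period near neutral pH followed by snap-freezing, and there are no cells or enzymes to metabolise it. Adsorption is possible in protein-free buffer, but PGE2 is mostly ionised at this pH, so large losses in ordinary polypropylene are unlikely.

On the plate, the usual concern is that the antibody also recognises related prostanoids or responds to the sample matrix. With pure synthetic PGE2 as the only input, there is little else to recognise. The unloaded discs test for interference from agarose leachates, and the spare PBS allows standards and samples to share a matrix. A loaded disc could easily exceed the range of a competitive ELISA, but routine serial dilution handles that, and four replicates will show the scatter.

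Finally, the aliquots will contain the same compound that was measured, so there is no unidentified active component for the match to miss. The remaining arithmetic is that any dilution into culture medium must be allowed for, so that the cells receive the intended final concentration.

This is a suitable job for a commercial kit, and the ELISA figure should be enough, within normal assay error. Use the dilution-corrected value from readings within the standard curve, report it in ng/mL with the soak volume and time, and go ahead with the single-use aliquots.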